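Some macrophages in the mouse colon lack CD64, the very marker used to exclude macrophages from a dendritic cell count. They carry dendritic markers as well, so they slip into the total and distort what dendritic cells appear to do. I thought of them while reading your letter.

I also thought of flies in which activating "brain" neurons first lengthens sleep and then shortens it. It looks like one system correcting itself, but the second phase probably belongs to nerve cord neurons caught by the same genetic tool. In each case, an overtrusted label makes two populations seem to be one.

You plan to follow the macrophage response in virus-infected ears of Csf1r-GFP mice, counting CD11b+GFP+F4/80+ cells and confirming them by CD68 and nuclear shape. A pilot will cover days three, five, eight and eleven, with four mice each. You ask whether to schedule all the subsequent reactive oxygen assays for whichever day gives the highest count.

That schedule assumes that your label means the same thing throughout. When a tissue's composition changes, other cells can inherit the label, and their peak and properties are attributed to the original ones.

Your gate has its own version of the colon's intruders, and as with the flies, they matter in the later phase. Ly6G+ cells increase from about day five, predominate after day seven and produce abundant reactive oxygen species. You could choose their peak and conclude that macrophages become strongly oxidative.

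These cells are probably not monocyte-derived, yet they can be GFP+, F4/80+, CD68+ and mononuclear at once. Your confirmations cannot exclude them, and neither can the expectation that neutrophils come first. Please add Ly6C and Ly6G (clone 1A8) at every pilot time, with separate CX3CR1 reporter mice if possible. Plot Ly6C+Ly6G− and Ly6C+Ly6G+ counts individually, choose your day from the Ly6G− curve, and keep the subsets apart in the assays.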